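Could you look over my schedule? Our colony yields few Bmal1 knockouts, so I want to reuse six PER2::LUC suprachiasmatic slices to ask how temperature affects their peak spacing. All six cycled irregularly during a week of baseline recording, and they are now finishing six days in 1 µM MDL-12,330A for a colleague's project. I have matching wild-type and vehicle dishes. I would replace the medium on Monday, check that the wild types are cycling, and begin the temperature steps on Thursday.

Ordinarily one replaces the medium once and lets the wild types show that the drug has worn off, but their prompt recovery says little about your knockouts. After days in this inhibitor, most Bmal1-null slices remain silent until a second replacement. On Thursday you could mistake that lingering silence for a temperature effect.

Postpone the steps. On Monday, put every insert into a fresh dish with 1.2 mL of warm, inhibitor-free medium and 0.1 mM luciferin, then seal and record at 36 °C. Do this again three to seven days later, controls included, and collect a further week or more. Extra Monday rinses are an untested substitute. If you can spare a knockout, give it fresh inhibitor on both occasions to see whether movement alone restarts it.

Admit a slice to the temperature experiment only when its detrended trace shows recurring peaks, spaced roughly as they were before treatment. This advice rests on sparse observations, so note which replacement revives each slice. That will tell you how to schedule the next batch.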